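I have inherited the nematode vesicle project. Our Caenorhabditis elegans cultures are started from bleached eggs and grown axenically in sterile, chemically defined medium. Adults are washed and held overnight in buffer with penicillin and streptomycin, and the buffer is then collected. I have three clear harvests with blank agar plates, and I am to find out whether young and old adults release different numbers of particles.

Before trusting those plates, I should think about where the animals have been. Worms pulled from a host's intestine can bring mycoplasma with them. It can outlast penicillin and streptomycin, fail to show on routine agar and be counted among the vesicles. That is why such cultures call for ciprofloxacin from washing onward and a specific test on each harvest.

My worms have never been inside a host. Bleaching decontaminated the eggs, and they have had neither bacterial food nor serum since. There is no gut material to carry over, so I have no reason to add another drug to an ageing experiment. Our ordinary sterility checks will do.

I will clear debris by centrifugation, concentrate each harvest and run it over the size exclusion column, keeping the age groups apart. Worm-free buffer will go through the same steps to give a background. I will record deaths, since disintegrating animals shed particles too. Then I will count with fixed instrument settings and compare particles per living worm per hour across independent cultures.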